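When you test a suspected iron transporter by complementation in yeast, the strain background can decide whether you see any activity. This happens with plant vacuolar iron transporter-like (VTL) proteins in Δccc1 yeast, which lacks its vacuolar iron transporter and grows poorly on high iron. Medicago truncatula VTL4 and VTL8 rescue Δccc1 in DY150, a W303 derivative, but show no rescue in BY4741. If you used only the BY4741 mutant, you could wrongly dismiss such proteins as inactive.

The cause is unknown. One possible explanation is that differences in salt tolerance between the strains indirectly affect iron homeostasis. Another is that the proteins work in both strains, but the iron dose is too harsh or too mild to reveal partial rescue in BY4741.

Use DY150 Δccc1 for VTL candidates. Express them from pYES2 and spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4. Rescue by VTL4 and VTL8 is partial, so score candidates against the empty-vector mutant rather than requiring wild-type growth. Alongside wild type and the usual positive control, Arabidopsis VIT1, include VTL4 or VTL8 if you can, because rescue by VIT1 does not guarantee that your assay can detect a VTL.

If you already have a negative in BY4741, run the candidate and these controls in both backgrounds side by side, on FeSO4 from zero to above 5 mM. Rescue only in DY150 points to the background. BY4741 is usable if your candidate reproducibly rescues it at a dose that inhibits the empty-vector mutant more than wild type. If a known VTL rescues and your candidate does not in the same strain, check the candidate's expression and localisation.

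Don't assume that the failure in BY4741 carries over to every VTL, to other transporter families or metals, or to uptake assays. If you cannot obtain DY150, deleting CCC1 in another W303 strain is the first thing to try, but check that VTL4 or VTL8 rescues it before trusting a negative.

A properly controlled rescue in BY4741 stands and needs no retest, because the concern is false negatives. If transformants fail to grow even without added iron, ordinary troubleshooting comes before changing strain.

Start VTL complementation in DY150 Δccc1, and treat a BY4741 negative as inconclusive until you have retested it there.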